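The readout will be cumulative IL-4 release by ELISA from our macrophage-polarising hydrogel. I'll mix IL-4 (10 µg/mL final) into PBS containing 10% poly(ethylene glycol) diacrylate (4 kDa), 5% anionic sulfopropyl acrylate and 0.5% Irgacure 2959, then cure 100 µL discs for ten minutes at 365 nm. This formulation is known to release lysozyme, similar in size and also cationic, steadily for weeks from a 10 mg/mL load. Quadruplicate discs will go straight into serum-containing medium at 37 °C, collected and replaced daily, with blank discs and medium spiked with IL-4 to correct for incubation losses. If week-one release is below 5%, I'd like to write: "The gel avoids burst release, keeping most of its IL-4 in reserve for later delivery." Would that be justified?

Each disc starts with 1 µg of IL-4, so 5% release means 50 ng detected. Calling the rest a reserve requires most of the other 950 ng to be intact and able to leave.

The IL-4 first spends ten minutes among initiator radicals and polymerising acrylates, with no carrier protein. It could be oxidised, unfolded or covalently attached to the network. Does lysozyme rule that out? It was loaded at 1 mg per disc, a thousand times higher. Side reactions consuming a few micrograms would go unnoticed there, yet exceed my whole IL-4 load. Damage need not be a fixed amount, but I can't assume the surviving fraction is the same.

Whatever survives then meets roughly 0.2 M sulfonate. Reversible binding would give a real reserve, but a small population of very tight sites or closed pockets could hold a microgram indefinitely while barely affecting lysozyme release. Similar size and charge don't settle that either.

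Next the discs go straight into medium, so no burst is lost in a wash. Released IL-4 could degrade or stick to plastic, which the spiked medium reasonably covers, and blank discs cover background. But the spike never goes through curing, so it can't correct for losses there.

Finally, the ELISA counts only what its antibodies recognise. Damaged IL-4 could even leave in an unseen burst. An intact reserve, permanently trapped protein and destroyed protein could therefore all read below 5%.

To separate them, I need to get IL-4 back out. High salt should weaken the ionic binding, so good recovery would support a reserve, while poor recovery would leave it unproven.

The sentence isn't justified on release alone. I'd write, "Less than 5% of loaded IL-4 was detected in the medium over seven days." Before claiming a reserve, I'd extract crushed day-seven discs in high-salt buffer with carrier protein, alongside a matched spike, and require most of the load to reappear by ELISA, with activity confirmed on macrophages.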